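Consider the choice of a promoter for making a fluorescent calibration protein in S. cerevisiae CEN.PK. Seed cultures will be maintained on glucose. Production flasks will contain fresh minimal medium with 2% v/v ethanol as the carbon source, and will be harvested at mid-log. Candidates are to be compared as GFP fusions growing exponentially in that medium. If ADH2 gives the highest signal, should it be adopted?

Yes. An ethanol screen misleads when production relies on the ethanol left by a glucose batch: in CEN.PK in minimal medium, ADH2 remains weak after that diauxic shift. Here, however, the production cells grow on freshly supplied ethanol and are collected at mid-log, exactly as in the screen. ADH2 is strong under those conditions, so the ranking applies directly. It also stays off while the seed cultures grow on glucose. Adopt ADH2, inoculate the ethanol flasks and harvest as planned.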